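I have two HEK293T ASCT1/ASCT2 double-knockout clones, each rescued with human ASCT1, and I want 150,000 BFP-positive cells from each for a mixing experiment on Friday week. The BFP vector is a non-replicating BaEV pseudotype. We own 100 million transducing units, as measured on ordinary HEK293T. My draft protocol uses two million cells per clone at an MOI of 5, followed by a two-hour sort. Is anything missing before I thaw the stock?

You are missing a transduction measurement on these two clones. Ordinary HEK293T cells take up BaEV vectors mainly through ASCT2. With only human ASCT1, your 100 million units may behave like 100,000 or fewer, so even the whole stock is unlikely to meet your target.

For a short mixing experiment, use a tracking dye. For a lasting label, obtain BFP in a VSV-G vector.

If the envelope cannot change, first expose small wells of each clone to MOIs of 2, 5 and 10. Give parental and unrescued cells the same treatment, and aim for about 100 positive events per rescue sample. Clones differ, and the thousandfold figure is only a rough guide.

Remove the unrescued background to get f, then compute r = −ln(1 − f)/MOI. Within that dose range, the expected positive fraction is 1 − exp(−r × MOI). Each clone needs 150,000/(f × recovery) cells sorted, or 100 million if f is 0.003 and you recover half. If you instead expand a small sorted population, postpone the experiment and verify its ASCT1 level first.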